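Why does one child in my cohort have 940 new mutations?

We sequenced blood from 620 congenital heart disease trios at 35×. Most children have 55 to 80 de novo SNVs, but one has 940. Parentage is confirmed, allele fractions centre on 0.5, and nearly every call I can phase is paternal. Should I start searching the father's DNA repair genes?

Plot those 940 calls by chromosomal position before you search any genes. A hypermutated germline scatters mutations across the genome. If yours pile up in one region, they are probably inherited variants that the father's sample failed to show.

This happens when a clone carrying a deletion takes over a parent's blood. Alleles on the deleted haplotype almost disappear from the reads but are still transmitted. The child is a true heterozygote, so you get fractions of 0.5 and one-sided phasing under either explanation, and the father's depth can still pass filters.

Inside any cluster, compare each parent's ratio of heterozygous to homozygous genotypes with your other samples. Look for missing heterozygosity and stray alternate reads in the same parent, including at rejected calls. Low depth supports a deletion, but normal depth leaves copy-neutral loss possible. If you are unsure, test another of his tissues, where the variants should be heterozygous.

Then mask the region and recount. If the remainder suits the parents' ages, you have no evidence of a raised germline rate. Pursue repair genes only if a dispersed paternal excess survives.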